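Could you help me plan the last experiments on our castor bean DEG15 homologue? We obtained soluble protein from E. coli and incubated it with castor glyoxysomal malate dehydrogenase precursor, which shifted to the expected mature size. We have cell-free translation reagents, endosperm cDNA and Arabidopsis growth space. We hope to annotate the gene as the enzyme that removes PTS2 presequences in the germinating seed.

Your priority is to clone the thiolase and glyoxysomal citrate synthase precursors from that cDNA. The malate dehydrogenase junction can be cut correctly by general proteases, so the shift alone cannot support your annotation.

1. Translate both new substrates with radiolabel, then spin for 20 minutes at 50,000 × g.
2. Add 10 µL of freshly purified, intact enzyme to 10 µL of substrate. Set up 2 mM calcium plus calmodulin alongside 2.5 mM EDTA/EGTA, and sample after three hours and overnight at 30°C.
3. Require both precursors to give distinct bands matching mature markers, with no such bands from buffer or catalytically inactive enzyme.
4. Plan for failure, since calcium and calmodulin may not rescue bacterial protein. Express the castor gene, with its targeting signal intact, in an Arabidopsis deg15 knockout. Blot for mature thiolase and malate dehydrogenase, which is a valid reporter inside plants. Confirm protein accumulation before interpreting a negative result.

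This advice rests on limited evidence from watermelon, and the incubation conditions remain unvalidated. Plant-derived dimer would let you check that your castor substrates are cleavable.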